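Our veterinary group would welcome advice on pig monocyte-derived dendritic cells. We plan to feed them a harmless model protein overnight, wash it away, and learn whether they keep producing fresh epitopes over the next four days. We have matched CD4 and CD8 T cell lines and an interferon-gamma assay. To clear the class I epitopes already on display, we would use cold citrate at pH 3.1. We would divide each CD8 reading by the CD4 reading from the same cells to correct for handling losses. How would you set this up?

Drop the division by the CD4 reading. In human Epstein–Barr virus-transformed B cells, 20 minutes on ice at pH 3.1 removes T cell-detectable epitopes from class II as well as class I, and the surviving cells present again. If pig dendritic cells behave likewise, your denominator will collapse and then rise, distorting the whole CD8 curve. That result does not establish how your cells respond, so start with a pilot.

1. Keep the model protein available throughout the pilot, so that lack of antigen cannot explain failed recovery.
2. Wash cells in phosphate-buffered saline. Compare mock treatment with a one-to-three-minute wash and a 20-minute exposure, using 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, on ice.
3. Neutralise with excess medium and wash several times. Measure viability and collect samples immediately and after two days of reculture.
4. Fix each sample on collection in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. This prevents new presentation during the assay.
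5. Start with 100,000 targets and 2,000 T cells per well, and measure interferon-gamma after 18 hours. Include unfed targets for background and keep responses below saturation.

A treatment passes if the cells survive and recognition falls to background and then returns. Judge the two T cell lines separately. If cells die or recognition stays absent, try milder conditions first. If recognition persists immediately after treatment, adjust the exposure and retest.

For the main experiment, feed the cells, remove the protein, treat them, and sample daily beside untreated cells. Recognition that returns without further feeding points to supply from antigen the cells have retained. Correct for handling by plating equal numbers of cells, counted for viability before fixation. Use the mildest treatment that passes, and plot CD4 and CD8 recovery as separate curves.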